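Breaking the best-known part of a binding site often leaves the rest able to bind. The yeast kinase Cdc5 attaches to a phosphorylated partner on chromosomes. Mutate its two phosphate-contacting residues and binding collapses in vitro, yet roughly half or more of its recruitment persists in cells, possibly through the intact peptide groove. You might wrongly invent a second recruitment pathway.

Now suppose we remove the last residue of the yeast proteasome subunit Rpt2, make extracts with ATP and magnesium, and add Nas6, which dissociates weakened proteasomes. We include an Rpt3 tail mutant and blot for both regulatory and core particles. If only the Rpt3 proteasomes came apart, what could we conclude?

Once more, we've damaged one contact and left its neighbours, which may suffice. Displacing the terminal carboxylate resembles losing the phosphate grip, while the tail's tyrosine might hold on as the groove possibly does. We could conclude that our Nas6 works, but calling Rpt2's tail unnecessary would be wrong.

You see, a one-residue deletion sensitizes Rpt3 and Rpt5, but Rpt2 reveals its smaller effect only when its entire HbYX docking motif goes. So take off all three residues. You'll still have enough 26S to work with. Then titrate Nas6 through 0, 0.1 and 1 µM, up to 10 if needed, and look for doubly capped proteasomes giving way to free regulatory particle.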